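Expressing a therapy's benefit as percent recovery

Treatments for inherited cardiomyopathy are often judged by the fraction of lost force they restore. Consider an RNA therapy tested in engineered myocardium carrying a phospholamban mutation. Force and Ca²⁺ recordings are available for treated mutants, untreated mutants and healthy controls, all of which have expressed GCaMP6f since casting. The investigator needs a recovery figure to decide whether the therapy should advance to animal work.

The usual calculation uses these three groups directly, overlooking that the sensor may be a second therapy. Sustained Ca²⁺ buffering can raise mutant force and lower control force, distorting both the gain and the gap. Instead, grow all three groups without the sensor and calculate recovery from their mean forces as 100 × (treated mutant − untreated mutant) / (control − untreated mutant). Test GCaMP6f separately against empty vector in both genotypes. It can hide over half a deficit, but that magnitude rests on one patient background and cannot be used to correct existing data.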